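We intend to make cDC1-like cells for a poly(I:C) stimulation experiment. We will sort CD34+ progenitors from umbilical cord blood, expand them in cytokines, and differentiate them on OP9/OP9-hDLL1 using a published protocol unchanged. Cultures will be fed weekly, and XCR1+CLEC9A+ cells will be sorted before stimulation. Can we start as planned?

Responses from other dendritic cells are the common worry, but your final sort deals with those. Adopting someone else's culture also raises the question of source, because growth conditions can fail when moved to different progenitors.

Non-mobilized adult blood cells can stall in this very sequence. For them, direct plating on irradiated human marrow mesenchymal stromal cells and OP9-hDLL1 at 3:1 can lift live yield about tenfold, probably by supporting growth. Reports conflict, so anyone using that source should check it.

The trouble requires a mismatch between cells and protocol, and you have cord blood, for which this approach was developed. Go ahead with cytokine expansion, transfer to OP9/OP9-hDLL1, and sort as planned.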